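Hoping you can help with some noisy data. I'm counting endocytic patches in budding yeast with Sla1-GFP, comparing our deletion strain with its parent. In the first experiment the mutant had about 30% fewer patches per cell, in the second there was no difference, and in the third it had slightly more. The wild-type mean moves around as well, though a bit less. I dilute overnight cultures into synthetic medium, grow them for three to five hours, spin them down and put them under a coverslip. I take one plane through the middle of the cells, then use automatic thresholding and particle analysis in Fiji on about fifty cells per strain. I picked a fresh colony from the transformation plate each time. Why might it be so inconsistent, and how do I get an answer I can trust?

Most likely, sampling and thresholding noise exceed any real difference. In order of priority, I would change these:

- One plane misses most patches, and automatic thresholds shift between images. Take fast whole-cell stacks at 0.25 µm steps and use fixed spot detection settings.
- Counts depend on growth and bud stage. Grow overnight without exceeding OD600 0.5, and compare similarly budded cells.
- Pelleted or sealed cells can starve. Settle them on concanavalin A in glucose medium and image promptly.
- Transformants can differ. Streak, PCR-verify and freeze three clones.

Compare those clones with the parent on three days, scoring blind and treating days as replicates. Consistent differences between clones implicate genetics, while shared daily shifts implicate handling. If counts remain ambiguous, measure patch lifetimes at one frame per second, which is usually more sensitive.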